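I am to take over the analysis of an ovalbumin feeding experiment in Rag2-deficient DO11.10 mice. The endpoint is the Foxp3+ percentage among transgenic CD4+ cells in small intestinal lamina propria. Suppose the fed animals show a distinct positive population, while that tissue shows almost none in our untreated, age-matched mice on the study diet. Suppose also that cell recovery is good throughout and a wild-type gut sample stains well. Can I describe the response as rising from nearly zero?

I should use the near-zero baseline and report the increase as an effect of feeding.

The time to worry is when that zero has been borrowed from another organ. Mice of this strain on chow lack thymic Tregs and have very few in the spleen, yet without any ovalbumin their gut CD4+ cells can include a larger Foxp3+ share than a wild-type animal's. Someone sampling only spleen could mistake those residents for a response. The picture varies from lab to lab, which is why each colony needs its own look at untreated intestine.

My controls are exactly that look. They come from our colony, match in age and diet, and cover the very site I'm analyzing. Good recovery means the blank isn't a failed isolation, and the wild-type sample shows that the stain can detect Foxp3 in gut cells.

I'll apply the same live, CD4+, receptor-positive gate to both groups, plot every mouse, and subtract the untreated mean from the fed mean. My summary will say that ovalbumin raised Treg frequency in small intestinal lamina propria from a measured baseline near zero.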